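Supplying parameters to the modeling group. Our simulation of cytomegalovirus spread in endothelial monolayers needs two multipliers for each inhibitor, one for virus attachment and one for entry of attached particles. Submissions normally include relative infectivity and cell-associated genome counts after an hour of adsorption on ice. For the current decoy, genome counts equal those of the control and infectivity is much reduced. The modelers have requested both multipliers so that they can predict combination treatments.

Do not set the attachment multiplier to one from these counts. Chilled cells may reveal only tethering, and any loss of stable binding would then be wrongly charged to entry, distorting the predictions.

1. Treat capsid- and envelope-labeled virus with decoy, inactive protein or buffer for two hours at 37°C. Divide it among cold, warm and infection assays to keep inputs matched.
2. Inoculate endothelial cells at 37°C, since values from other cells or temperatures may not transfer. After 20 minutes, switch to medium with the same treatment. Fix 100 minutes later.
3. Submit the treated-to-control ratio of all particles per cell as the attachment multiplier, A. Omit protease so that surface virus counts.
4. Submit the corresponding ratio of envelope-free capsid fractions as the entry multiplier, P. Genome qPCR cannot supply this.
5. Compare A × P with relative infectivity. Flag much lower infectivity as unexplained inhibition.
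6. Check an early time course, because degradation can lower A. Cold and warm results are not known to diverge generally, so archive both.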